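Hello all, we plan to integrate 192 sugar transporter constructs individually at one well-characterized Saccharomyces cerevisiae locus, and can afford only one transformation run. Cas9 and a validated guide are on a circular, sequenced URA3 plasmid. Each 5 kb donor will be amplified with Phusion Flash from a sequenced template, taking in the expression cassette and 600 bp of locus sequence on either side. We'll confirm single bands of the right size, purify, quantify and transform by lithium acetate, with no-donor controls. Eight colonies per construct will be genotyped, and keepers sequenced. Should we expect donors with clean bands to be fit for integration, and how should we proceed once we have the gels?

A clean band tells us that a donor is mostly full length. To call it fit for integration, we also need enough correct molecules, ends that can recombine, and a repaired locus that survives Cas9.

We can estimate the errors first. At roughly one error per million bases per doubling, 5 kb and twenty doublings give mutations in around a tenth of the molecules. Even a few times that rate is manageable with eight colonies and sequencing of keepers. Blunt, unphosphorylated PCR ends are fine for yeast recombination, and 600 bp arms are generous enough that slight loss at the ends hardly matters. Purification removes polymerase and buffer, while the gel need only see an aliquot, sparing the donor any UV damage.

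Next we ask whether colonies could arise without integration. The URA3 plasmid is circular, so it needs no assembly in the cell, and selection alone says nothing about donor uptake. However, a validated guide kills most cells that lack a repair template, the no-donor controls show the escape rate, and genotyping identifies those escapes. Some transporters may resemble native HXT genes, but the break and both donor ends direct repair to our locus. Even if only half the colonies are correct, eight picks would miss only about one construct in 256.

The strongest way for perfect bands to fail across the whole set would be for a shared arm to retain the guide target and its PAM, so that Cas9 recuts every correct integrant. Arms at an established integration site are normally designed to split or omit that target, and nothing here suggests otherwise. Our donors copy sequenced templates, so amplification will preserve that design.

We should therefore expect donors with clean bands to integrate, with little risk of a donor problem costing us the run. Once we have the gels, we purify, quantify and transform as planned.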